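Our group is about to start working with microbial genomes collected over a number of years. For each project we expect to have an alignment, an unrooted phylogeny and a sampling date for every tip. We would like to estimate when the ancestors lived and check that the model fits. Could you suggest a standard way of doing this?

Make BactDating, treedater or LSD your default, and let it locate the root. In simulations with a strict clock and constant population size, these fail diagnostics about 5% of the time or less. TreeTime and rtt plus node.dating fail roughly 20-40% of the time because they misplace the root, making a correct clock look wrong. Real data may behave differently, so check any regression-rooted result by refitting with one of those packages' roots and comparing diagnostics and key dates. Whichever program you use, run DiagnoDating's posterior predictive and residual checks, testing residuals on posterior or pseudo-posterior trees.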